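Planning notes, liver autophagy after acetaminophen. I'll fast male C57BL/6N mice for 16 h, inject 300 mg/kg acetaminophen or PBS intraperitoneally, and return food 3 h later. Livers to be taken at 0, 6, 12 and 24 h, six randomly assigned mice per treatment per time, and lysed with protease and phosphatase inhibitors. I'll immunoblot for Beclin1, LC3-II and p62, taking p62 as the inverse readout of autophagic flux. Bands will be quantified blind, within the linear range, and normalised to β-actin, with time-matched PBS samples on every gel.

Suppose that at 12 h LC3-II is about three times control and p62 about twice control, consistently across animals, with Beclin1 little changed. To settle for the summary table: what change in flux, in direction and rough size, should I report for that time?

Reading p62 as the inverse of flux would turn a doubling into a roughly 50% fall, with the extra LC3-II attributed to uncleared autophagosomes. That calculation requires p62 synthesis to stay constant and its level to be near steady state.

Acetaminophen overdose undermines both assumptions. Its metabolite NAPQI depletes glutathione and modifies Keap1, activating Nrf2, which drives transcription of Sqstm1, the p62 gene. A doubling of synthesis could explain the whole result with no change in degradation rate constant, and induction of that size is quite plausible within 12 h at this dose. Fourfold synthesis with twofold faster clearance would also give about twice the protein. Time-matched PBS controls cannot correct for this, because they lack the induction.

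The other markers do not resolve the ambiguity. Tripled LC3-II can reflect faster autophagosome formation, slower clearance or both, and autophagy can change substantially without any change in Beclin1 abundance.

Neither a direction nor a size of flux change can therefore be reported. The table should read "LC3-II about 3-fold, p62 about 2-fold, Beclin1 little changed; flux not determined." Measuring flux requires acetaminophen and PBS groups with and without a lysosomal inhibitor, such as leupeptin, given an hour or two before the 12 h harvest to limit its effect on the injury. Greater inhibitor-dependent LC3-II accumulation after acetaminophen would indicate increased flux, and less would indicate reduced flux. Sqstm1 and Nqo1 mRNA measurements would check for the accompanying induction.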